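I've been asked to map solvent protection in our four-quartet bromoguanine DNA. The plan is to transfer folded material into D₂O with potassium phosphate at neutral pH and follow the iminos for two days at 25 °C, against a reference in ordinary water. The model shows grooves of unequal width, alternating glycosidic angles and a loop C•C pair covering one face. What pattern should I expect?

This experiment treats an absent peak as a proton that has left. Yet some of these protons live next to a group in acid–base equilibrium, and that offers another route to absence. A neighbour that keeps changing state can broaden a line away while the proton responsible stays put.

I'd ordinarily expect the inner quartets to outlast the outer ones. But the covered quartet may be missing from the outset, even in my water reference. I could easily score it as instantly exchanged, or as never formed, when I have no information on its protection at all.

Near neutral pH, a stacked cytosine pair can take all four of those iminos out of the spectrum, probably as it gains and loses its proton. So I should be prepared for twelve protons at the start, and I can't trust a cold run to immobilise the loop.

Before using any D₂O, I'll titrate a folded aliquot in water from pH 4.5 to 9.4, including 5.0, 5.8, 6.5 and 7.2. I'll skip reannealing and watch the aromatic ratios for any change of fold. Wherever the area reaches sixteen protons, probably below pH 6, I can attempt the full protection map, with rates that apply to that pH. In the neutral run, I'll mark any quartet absent from the reference as unobservable.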